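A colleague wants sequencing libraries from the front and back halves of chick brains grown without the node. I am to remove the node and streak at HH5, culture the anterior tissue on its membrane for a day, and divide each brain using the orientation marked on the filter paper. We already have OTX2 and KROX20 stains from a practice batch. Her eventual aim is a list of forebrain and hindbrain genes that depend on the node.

Her list depends on the front half really containing forebrain. Removing the midline splits the neural plate, and if I leave that slot open with room to spread, the halves can collide and protrude backwards. OTX2 tissue would go into my "back" tube, and displacement would look like changed gene regulation. I will check the practice stains for reversed or patchy OTX2, then set up as follows.

1. I will cut just ahead of the node and emerging axial mesendoderm, along both sides of the streak past the neural plate, then diagonally outwards and backwards through the area opaca.
2. I will remove that tissue and clear yolk and saline from the explant and membrane.
3. I will push the sides together with an eyelash knife until they touch.
4. With a soldering iron at about 250°C, I will burn small spots in the membrane, close around the entire explant. The extraembryonic tissue will spread into any room I leave.
5. I will confirm contact, record orientation and incubate for about 24 hours.

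Steps 3 and 4 matter most, and I need both. Their support is only example movies and stains, so before sequencing I will pilot burn distances, looking for a healed, unscorched midline and OTX2 ahead of KROX20. I will film cultures if reversals persist.

Tightly confined intact embryos will show whether the barrier disturbs patterning. Stage-matched explants retaining the node will be her comparison. Node tissue can remain or regenerate, so I will co-stain every pilot explant for CHORDIN, check CHORDIN in the sequenced samples and analyse positives separately.

Even healed explants lack ventral markers without axial mesendoderm, so she should expect those genes to drop. Her results will also speak only to what the node contributes after excision.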